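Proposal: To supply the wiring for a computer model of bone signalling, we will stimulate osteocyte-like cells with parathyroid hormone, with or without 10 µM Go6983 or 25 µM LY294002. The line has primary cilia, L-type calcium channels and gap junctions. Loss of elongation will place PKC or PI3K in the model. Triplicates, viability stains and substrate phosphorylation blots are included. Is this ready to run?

Review: Each connection rests on what disappears under one inhibitor. Such subtraction lumps together everything the inhibitor touches. In amyloid research, a blocker of cluster formation on fibrils also neutralises clusters made from free protein, so the fibril route is credited with products it never made.

Your two drugs reportedly share an action on L-type channels, which may themselves support elongation. The model could thus acquire two false kinase connections and omit a real channel. All three of your controls would look satisfactory either way.

Please revise before starting. Add an unrelated PKC inhibitor and wortmannin, at up to 1 µM, confirming that both suppress their kinases throughout. Wortmannin will need replenishing. Include PMA alone to ask whether activating PKC suffices, and dose series of nifedipine and diltiazem to probe the channel. Enter a kinase only where independent tests concur, and confirm the channel by knockdown before entering that instead.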